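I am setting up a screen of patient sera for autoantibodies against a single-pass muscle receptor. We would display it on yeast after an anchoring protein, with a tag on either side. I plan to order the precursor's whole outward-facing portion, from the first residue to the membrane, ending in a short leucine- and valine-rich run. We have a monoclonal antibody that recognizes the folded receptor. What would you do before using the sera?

Compare a few insert boundaries first, because poorly presented antigen can make a positive serum look negative. When human CD19 follows Aga2p, its native signal peptide and hydrophobic membrane-proximal stretch cut both tag signals heavily and leave hardly any conformational binding. They likely harm its folding as well. Your receptor's corresponding segments might behave similarly.

1. Make the version without the signal peptide your default.
2. See whether the leucine- and valine-rich run lies outside the predicted fold. If so, choose a cut before it, considering nearby exon junctions and sparing structural cysteines and epitopes your screen needs.
3. Build versions with and without each segment in the same cloning round.
4. Measure both tags and monoclonal binding in three independent inductions.
5. Heat an aliquot, cool it, and confirm that monoclonal binding falls.

Screen the sera on whichever version gives the best conformational binding and display. If the terminal run belongs to the fold or a needed epitope, or removing it brings no gain, keep it.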